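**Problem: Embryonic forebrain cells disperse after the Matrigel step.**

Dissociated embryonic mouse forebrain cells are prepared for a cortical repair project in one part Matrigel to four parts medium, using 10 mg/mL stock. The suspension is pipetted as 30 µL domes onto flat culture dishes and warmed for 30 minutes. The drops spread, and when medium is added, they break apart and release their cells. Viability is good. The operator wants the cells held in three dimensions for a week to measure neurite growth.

**Likely cause:** The gel contains too little protein. This mix supplies 2 mg/mL, whereas a firm gel generally needs at least 3-4 mg/mL.

There is a setting where raising the concentration can backfire. Very dense fetal cell suspensions inside small cortical cavities can set adequately at 1:4, and richer mixes tend to give inconsistent grafts with gaps against the host. Results for that use vary between laboratories and need a local pilot. These drops, however, stand on flat dishes. They have no walls to support them and no host border to meet, so the gel must hold its own shape. The ordinary remedy of adding more Matrigel is appropriate.

**Remedy:**

1. Confirm the protein concentration on the lot certificate. Thaw the stock on ice, and chill the tubes and tips.
2. Calculate the stock volume as target concentration × final volume ÷ stock concentration. For 200 µL at 6 mg/mL, use 120 µL Matrigel and 80 µL of cells in medium.
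3. Remove leftover supernatant from the pellet before resuspending, so that it does not dilute the mixture. Mix gently on ice without making bubbles.
4. Place the drops on dry, prewarmed culture dishes.
5. Leave them undisturbed in a humidified incubator at 37 °C for about 30 minutes.
6. Tilt one dish slightly to confirm that the domes have set. Add warm medium slowly down the side, since cold medium or a direct stream can damage them.

**Verification:** Inspect the domes after feeding and again the next day. They should retain their outlines, with cells visible at several focal depths and few floating free. If they still slump, raise the Matrigel fraction to about 75% and check that the stock did not partly gel during handling. Once the domes hold, confirm that neurites extend, and keep the lot and concentration constant across all conditions.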